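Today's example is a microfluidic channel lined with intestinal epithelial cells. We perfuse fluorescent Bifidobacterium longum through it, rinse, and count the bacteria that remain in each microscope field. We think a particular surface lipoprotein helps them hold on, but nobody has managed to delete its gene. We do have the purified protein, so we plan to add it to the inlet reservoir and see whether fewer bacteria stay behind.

Think about what that protein meets in the reservoir. If it can reattach to the bacteria, they enter the channel carrying extra tethers to the epithelium. Your count then reflects bridging minus competition. Bridging can raise adhesion tenfold or more, so you could discard a real adhesin. How often this happens is unknown, which is why you check your own protein.

Use flow cytometry to measure binding of the tagged protein to intact bacteria and, separately, to epithelial cells, with antibody-only controls. If it binds both, express just the predicted ligand-binding domain. For a lipoprotein, try dropping the N-terminal region first. Use the fragment only after showing that it still binds the epithelium and gives background signal on bacteria.

Now run parallel channels with fragment, full-length protein and an irrelevant protein at the same flow rate. Begin at 0.1–10 µg/ml, going higher if the fragment has not saturated the cells. Divide bacteria per cell by the value in the irrelevant-protein channel. A ratio below one for the fragment and above one for the whole protein supports both bridging and a role in attachment.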